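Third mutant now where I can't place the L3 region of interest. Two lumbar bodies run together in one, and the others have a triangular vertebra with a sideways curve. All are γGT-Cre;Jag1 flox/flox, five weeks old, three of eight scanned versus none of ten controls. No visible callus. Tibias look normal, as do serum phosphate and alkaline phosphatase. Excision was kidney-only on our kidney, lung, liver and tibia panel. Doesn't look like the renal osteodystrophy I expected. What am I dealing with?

These sound like congenital vertebral segmentation defects, most likely from Jag1 deletion in the developing spine, where γGT-Cre can recombine even when long bone tests negative. You are describing a block vertebra in one mouse and hemivertebrae with scoliosis in the others. They arise in the embryo, well before renal bone disease could. Jag1 is a plausible cause, since Notch signaling patterns the spine and human JAG1 deficiency causes vertebral anomalies in Alagille syndrome.

I would consider these explanations, in order:

- Cre may be active early, perhaps patchily, in the somites or their derivatives, although which spinal cells it reaches is uncertain. Even brief embryonic activity leaves permanent deletion. Your panel would miss this because vertebrae come from paraxial mesoderm, whereas the tibia comes from lateral plate. If confirmed, you need another driver or postnatal induction.
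- The transgene insertion or strain background may be responsible. Three of eight versus none of ten is suggestive but not conclusive, so check whether cases share a parent and scan Cre-positive mice without floxed alleles. Defects that follow the transgene call for another driver, while those that follow a family call for new breeders or backcrossing.
- An inherited deleted allele is unlikely, because it should have appeared throughout your panel. Just confirm that the panel included the affected mice.

The quickest test is the excision PCR on affected vertebrae, spinal cord and adjacent back muscle, each sampled separately, with kidney and Cre-negative controls. Stored tail DNA is a useful first look, since it contains somite-derived tissue. A negative result could miss a small population, so the firmer test is a cross to a tdTomato reporter, examined at about E10.5 to E12.5 and at birth. Check that the labeled cells normally express Jag1, since excision alone does not prove cause. Alcian blue and alizarin red preparations of newborns would confirm that the defects are congenital.

Meanwhile, review the whole spine in 3D for butterfly vertebrae, rib fusions and altered counts, and score tails for curls or kinks. Do not force an L3 region onto malformed bone. Use the tibia, or the femur if it also tests negative, since even normal-looking vertebrae may carry the deletion, and report the malformations separately by genotype. Until this is resolved, I would not attribute any vertebral phenotype, or changes in body length or whole-body bone density, to the kidney.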